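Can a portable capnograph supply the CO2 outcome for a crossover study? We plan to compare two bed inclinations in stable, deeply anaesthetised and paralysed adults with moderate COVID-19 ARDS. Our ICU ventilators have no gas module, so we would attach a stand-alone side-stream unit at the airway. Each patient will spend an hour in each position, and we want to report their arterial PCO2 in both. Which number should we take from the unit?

The usual choice is the average end-tidal value over several breaths, but each of those breaths is diluted by dead space. In ARDS, expect it to fall roughly 10 mm Hg short. Using patients as their own controls won't necessarily cancel this, since position can alter the gap.

The remedy works through the ventilator, so a separate side-stream unit is fine. In a passive patient who can tolerate the apnoea, finish each period as follows:

1. Select 10 breaths per minute and an inspiratory-to-expiratory ratio around 1:2, giving 4 seconds to exhale.
2. Pause at end-inspiration for 10 seconds.
3. Take the CO2 at the end of the very next exhalation.
4. Return to the prescribed settings.

The average deficit disappears, leaving a reading 1–2 mm Hg above pre-pause PaCO2, and scatter roughly halves. This says nothing certain about whether dead space has changed, and agreement might shift if position alters dead space or cardiac output.

Report these estimates, checking them against clinically needed gases in both positions. For small between-position differences, or treatment decisions sensitive to an 8 mm Hg error, use arterial samples.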